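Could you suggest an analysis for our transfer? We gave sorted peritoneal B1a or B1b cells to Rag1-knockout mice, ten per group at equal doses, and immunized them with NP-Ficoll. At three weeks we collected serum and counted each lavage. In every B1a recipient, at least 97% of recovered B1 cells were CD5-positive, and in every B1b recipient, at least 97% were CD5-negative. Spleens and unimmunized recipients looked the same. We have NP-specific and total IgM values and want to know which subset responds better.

Your endpoint staining shows that every recipient still carries the subset you gave it, so you can compare the transfer groups directly.

That comparison becomes misleading when B1a recipients accumulate B1b cells, through either CD5 loss or outgrowth of sort contaminants. Antibody from those cells is then credited to B1a, and a real difference can disappear. In that case, you would need to relate each mouse's titer to its separate B1a and B1b counts. Laboratories differ on whether this drift occurs, so keep the stain in future transfers. For this one, use the ordinary plan.

1. Read NP-specific IgM against the same reference serum on every plate, using dilutions within the working range. Average replicate wells to obtain one value per mouse.
2. Compare the values with those of unimmunized recipients to confirm that immunization produced a response.
3. Inspect total IgM as a check on functional reconstitution, applying the same rule for failed grafts to both groups.
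4. Plot log specific IgM by transfer group, showing every animal.
5. Compare the groups with Welch's t test on the log values. Back-transform the difference and its 95% confidence interval to report a ratio of geometric means. If several values fall below detection, use a rank test instead.
6. Calculate recovered B1 cells as live lavage cells × B1 fraction of live cells, and show these numbers beside the titers. If engraftment differs, also report IgM per recovered B1 cell. This is only a rough adjustment, because responding cells migrate to the spleen.

You can read a clear difference as a difference between the transferred subsets in their response to NP-Ficoll under these conditions. Similar titers would support similar responses, provided the confidence interval is narrow enough to exclude a difference you would care about.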